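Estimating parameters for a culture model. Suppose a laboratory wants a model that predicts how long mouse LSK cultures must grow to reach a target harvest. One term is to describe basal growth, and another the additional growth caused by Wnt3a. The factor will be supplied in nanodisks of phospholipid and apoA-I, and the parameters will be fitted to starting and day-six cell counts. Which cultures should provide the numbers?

The average net growth rate of a culture is r = ln(final count/starting count)/t, where t is the time in days. It is tempting to obtain the Wnt3a term by subtracting the rate in buffer from the rate with loaded disks. However, disk preparations containing no cargo also raise total and absolute LSK numbers over six days, although they leave β-catenin measurably unchanged at 24 hours. The subtraction would build carrier-driven growth into the Wnt3a parameter, and every prediction that depends on that parameter would inherit the error.

Three cultures are required, each maintained for the whole period: buffer, loaded disks, and empty disks made in parallel from the same materials. Match the disk doses and hold residual detergent constant. Calculate r from absolute counts, separately for total and LSK cells.

The basal term is r(buffer), the carrier term is r(empty) − r(buffer), and the Wnt3a term is r(loaded) − r(empty). How the carrier effect extends to other doses or media is not established. Fit all three terms at the dose and in the medium that the laboratory intends to use.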